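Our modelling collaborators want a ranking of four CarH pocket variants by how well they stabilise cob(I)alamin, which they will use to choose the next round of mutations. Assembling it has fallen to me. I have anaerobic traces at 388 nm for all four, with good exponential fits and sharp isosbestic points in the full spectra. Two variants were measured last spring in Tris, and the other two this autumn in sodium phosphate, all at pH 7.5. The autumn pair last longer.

Before I sort these numbers, I notice that the winners share a buffer. CarH-bound Co(I) turns into Co(II) faster in Tris than in phosphate, so I could be crediting mutations for a change of solution and misdirecting the next round. Sharp isosbestic points suggest a clean conversion, but they say nothing about what sets its speed.

I need all four in one buffer. I will exchange them thoroughly into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5, and run Tris portions in parallel with equal pH, ionic strength, temperature, degassing and light exposure. I will check that 475 nm rises as 388 nm falls, fit A(t) = A∞ + ΔA·exp(−kt), and rank the phosphate half-lives, ln(2)/k.

Rescaling the spring data would be quicker, but there is no established factor. The effect is known for only two forms of CarH, and its mechanism is unsettled. My paired runs will show whether the order depends on buffer. The modellers will get each value with its conditions, labelled as a lower bound on what that variant can sustain.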